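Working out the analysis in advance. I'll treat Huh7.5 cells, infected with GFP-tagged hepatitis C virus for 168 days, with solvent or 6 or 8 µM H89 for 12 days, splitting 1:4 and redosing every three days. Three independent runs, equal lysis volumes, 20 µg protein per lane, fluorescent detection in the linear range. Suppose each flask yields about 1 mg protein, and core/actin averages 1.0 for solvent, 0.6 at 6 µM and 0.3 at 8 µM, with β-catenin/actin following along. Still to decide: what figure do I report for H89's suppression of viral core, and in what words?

I'll report about 40% suppression at 6 µM and 70% at 8 µM, worded as follows: "Twelve days of H89 treatment lowered HCV core protein, normalised to actin, by approximately 40% at 6 µM and 70% at 8 µM relative to solvent in chronically infected Huh7.5 cells (three independent experiments)." I'll show each run's value and the spread beside the means.

The figures are simply one minus 0.6 and one minus 0.3, and equal loading with linear detection makes those ratios quantitative. Could core be falling just because twelve days of drug leaves the cultures sick or stalled? That should show in the protein yield. All flasks are split 1:4 on the same schedule, so a growth deficit would compound, and even 20% less growth per passage would leave only about 40% as much material after four rounds. Every flask gives about 1 mg, so substantial toxicity is an unlikely explanation and the figures need no correction. I'll give the yields alongside them and describe β-catenin as falling in parallel with core.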